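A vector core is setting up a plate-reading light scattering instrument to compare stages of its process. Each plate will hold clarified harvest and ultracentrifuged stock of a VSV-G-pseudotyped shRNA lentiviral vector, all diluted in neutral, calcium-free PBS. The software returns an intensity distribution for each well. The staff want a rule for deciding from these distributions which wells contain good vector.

The usual rule accepts wells peaking at 100-150 nm, but it assumes that purified virions travel singly. They can instead self-aggregate near 400-500 nm and remain active.

A better rule follows from the signal. Each population contributes its number of objects, N, times its scattering per object, s. The ratio of large to small peak intensity is therefore approximately:

R = (N_cluster × s_cluster) / (N_free × s_free + serum background).

Serum proteins disperse clusters, moving material from numerator to denominator. What matters is serum per virion, which purification lowers and dilution in PBS leaves unchanged.

Lay out vector dilutions down the rows and 0-10% added serum across the columns, counting carryover. Fix the optical settings, stay below pH 7.4, and include mock wells. Clustered vector should show its lowest R where serum is plentiful and virus is dilute.

The equation also shows that background alone reduces R. Confirm dispersal by checking that signal survives a 0.2 µm filter, and judge activity by transduction. Set limits locally, since these sizes reflect one laboratory's material.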